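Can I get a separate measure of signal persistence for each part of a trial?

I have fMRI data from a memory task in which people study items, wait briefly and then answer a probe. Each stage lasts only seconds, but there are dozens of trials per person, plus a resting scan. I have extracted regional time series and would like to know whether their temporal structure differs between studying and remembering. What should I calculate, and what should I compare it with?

Best answer: One stage is too short to analyse, so join its repetitions and use detrended fluctuation analysis. The baseline matters most. Joining short task segments generally raises the Hurst exponent H above the intact run's value, close to that of segmented rest. A rise over the whole run could therefore be processing alone.

For each region, cut equal segments from each stage's stimulus onset and join them in order, aiming for a few hundred points. Cut rest into equally long pieces, shuffle them and match the total length.

Demean and cumulatively sum each series, remove a quadratic within windows of size s, and calculate the root-mean-square residual F(s). Average F(s) across sessions. H is the slope of log F against log s over small scales that are straight in every condition.

Compare the stages with each other and with segmented rest, region by region, since global averages can hide large differences. Shuffling individual points should give about 0.5.

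Read H as an index of short-scale structure, because it cannot establish long-range memory within a stage. Evidence for the rise is limited and its cause is untested, so refit your intact runs over the same scales.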